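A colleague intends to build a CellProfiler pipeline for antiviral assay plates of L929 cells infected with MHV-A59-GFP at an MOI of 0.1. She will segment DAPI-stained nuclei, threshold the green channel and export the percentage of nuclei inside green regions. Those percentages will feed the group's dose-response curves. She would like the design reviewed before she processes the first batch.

Add a branch that finds syncytia using only the DAPI image. It should group unusually tightly packed nuclei, retain clusters more than 40 μm across, and export their count with GFP area and cell number. In these cultures, some syncytia have no green signal, and her threshold would assign all their nuclei to the uninfected class. How large that error is remains an open question, as does whether each such cluster is really infected and fused.

She should use plates fixed near maximal GFP, around 20–24 hours, before death accelerates. To check the branch, she should inspect its outlines, confirm that uninfected wells yield few objects, and see that 10 μM remdesivir pushes counts toward that level.

If she needs one number per well, she can try the fraction of nuclei inside either a GFP region or a syncytium. Nobody has validated that score, so it needs checking against viral antigen staining.

I would approve the pipeline with this branch, and keep it permanently if dark clusters are plentiful in infected wells but scarce in equally dense uninfected ones.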